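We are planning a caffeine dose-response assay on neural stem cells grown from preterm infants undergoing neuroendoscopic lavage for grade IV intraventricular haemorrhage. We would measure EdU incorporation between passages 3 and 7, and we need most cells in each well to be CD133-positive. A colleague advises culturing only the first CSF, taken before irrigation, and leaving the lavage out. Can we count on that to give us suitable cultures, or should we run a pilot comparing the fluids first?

Yes, you can plan around it, and you don't need a pilot to choose the fluid. First-draw cultures run at roughly two thirds CD133-positive by passage 3 and hold a similar proportion at passage 7, which covers your assay window. They double about every four days, lack CD45, and mostly express SOX2 and nestin.

Lavage cultures are only about a quarter positive at passage 3. With those, most cells in your EdU wells would be outside the population you care about. Adding lavage to the first draw to fill more plates would probably erode your majority as well.

Agree with the surgeon before each case that the earliest CSF goes into a labelled 50 mL syringe of its own, ahead of any irrigation. Pellet it at 370 × g for 10 minutes, plate it alone, and seed subsequent passages at 12,000 cells/cm². Magnetic CD133 sorting is an option should a later assay demand greater purity. For the majority you need now, expand the first draw and start your caffeine plates at passage 3.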